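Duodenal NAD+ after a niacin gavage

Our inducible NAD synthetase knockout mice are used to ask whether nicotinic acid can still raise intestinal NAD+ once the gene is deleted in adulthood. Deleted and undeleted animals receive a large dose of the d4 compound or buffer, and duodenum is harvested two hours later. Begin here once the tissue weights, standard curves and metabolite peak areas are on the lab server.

Tracer runs are normally scored by labeled product, but that tracks only the ring. BST1 can exchange the ring of nicotinic acid riboside (NAR) for tissue nicotinamide, yielding unlabeled nicotinamide riboside (NR) and then NAD+ without the synthetase.

1. Convert NAD+ M+0 through M+4 to pmol/mg, corrected for natural abundance, because percentages conceal pool growth.
2. Subtract each genotype's buffer mean from its dosed mean for unlabeled, labeled and total NAD+, attaching confidence intervals. Deletion may shift the baseline.
3. Base the verdict on the total difference, since a real increase may contain no deuterium. This is the decisive step.
4. Confirm a mainly M+3 gain in undeleted mice to validate the tracer. Redox cycling removes the fourth deuterium.
5. Inspect the ribosides to identify the route. An M+0 gain suggests exchange when labeled NAR and unlabeled NR also climb. Otherwise, decreased consumption remains plausible.
6. Check nicotinamide for label, which exchange could carry into NAD+.
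7. Describe BST1's role as provisional, because proof requires losing the rise in a double knockout.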